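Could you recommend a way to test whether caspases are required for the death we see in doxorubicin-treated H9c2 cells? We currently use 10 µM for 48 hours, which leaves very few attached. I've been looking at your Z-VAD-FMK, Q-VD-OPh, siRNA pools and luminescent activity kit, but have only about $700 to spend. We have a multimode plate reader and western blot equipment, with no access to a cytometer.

I'd buy Q-VD-OPh and lower the doxorubicin dose. Exposure to 10 µM for 48 hours may kill cells even with caspases blocked. Q-VD-OPh is more potent and selective than Z-VAD-FMK, which can itself promote necroptosis.

First try 0.25 to 5 µM doxorubicin for 24 and 48 hours, and choose conditions giving roughly half-maximal death. Then add 20 µM Q-VD-OPh an hour beforehand and keep it present, with matched DMSO and inhibitor-only controls, in three independent experiments.

Spend the remainder on an LDH assay and a cleaved caspase-3 or PARP antibody, checking current prices against your budget. Pair LDH with trypan blue counts, and include doxorubicin-containing blanks because its colour can interfere. Collect floating cells for both counts and blots. Loss of PARP cleavage is a good check that the inhibitor worked, and staurosporine makes a useful positive control.

Less death with cleavage blocked supports a caspase requirement, while unchanged death suggests caspases are dispensable under those conditions. Follow some wells for several days after washout to distinguish rescue from delay.

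The luminescent kit is useful for finding peak activity, but cannot show that caspases are required. Save siRNA for identifying the particular caspase once you see protection.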